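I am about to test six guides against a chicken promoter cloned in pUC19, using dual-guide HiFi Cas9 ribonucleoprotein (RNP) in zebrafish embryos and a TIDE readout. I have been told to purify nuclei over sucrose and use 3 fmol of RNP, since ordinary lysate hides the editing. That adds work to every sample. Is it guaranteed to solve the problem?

It is not guaranteed, but it works in your kind of setup and you should do it. Whole-embryo lysate detects too little plasmid editing. With nuclei and 3 fmol of RNP, plasmid editing tracks genomic editing at a lower level, well enough for a rough ranking. The need for nuclei is something learned by doing the assay, without a documented head-to-head comparison.

Put 10 pg of plasmid into the cytoplasm of the single cell, then the RNP into the yolk. Give the embryos 24 hours at 28°C. Dechorionate 20, wash them, and grind them on ice in 20 μl of buffer (20 mM HEPES pH 7.6, 125 mM NaCl, 5 mM MgCl2, 100 mM glycine). Collect the pellet at 10,000×g. Suspend it in 200 μl of cold buffer, slip 200 μl of cold 1 M sucrose in PBS underneath, and spin at 5,000×g, then do the cushion again. Use 8 minutes at 4°C for all spins.

Prepare all six samples this way, digest with proteinase K, heat-inactivate, amplify with backbone primers, and keep the guides with the best TIDE scores.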